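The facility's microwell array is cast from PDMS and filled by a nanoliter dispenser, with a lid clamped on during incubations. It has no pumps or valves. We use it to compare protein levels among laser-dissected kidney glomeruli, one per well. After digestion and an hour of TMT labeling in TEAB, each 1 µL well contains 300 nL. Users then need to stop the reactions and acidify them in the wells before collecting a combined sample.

These wells are made of the same polymer as channel chips, in which hydroxylamine followed by formic acid can cause bubbling and darkening. Leave the kit's hydroxylamine out of the dispenser.

1. Rehearse steps 2 to 4 in sample-free wells, taking photographs to confirm that they stay clear. The incompatibility is known from only one platform, so this geometry needs its own check.
2. Dispense 100 nL of 200 mM Tris, pH 8, for 50 mM final. Tris scavenges excess TMT with its amine and permits acidification without a change of buffer.
3. Close the lid and shake for 60 minutes. Tiny volumes can mix slowly, and hydroxylamine's 15-minute timing does not transfer.
4. Dispense 400 nL of 10% formic acid, giving 5% in 800 nL. If the digest contains acid-cleavable surfactant, cleave it at 40 °C for 55 minutes.
5. Collect the wells together and desalt on C18 to remove the buffers.

To verify the quench, give a spare reaction some unlabeled peptide after step 3. If it becomes labeled, increase the Tris concentration or incubation time.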